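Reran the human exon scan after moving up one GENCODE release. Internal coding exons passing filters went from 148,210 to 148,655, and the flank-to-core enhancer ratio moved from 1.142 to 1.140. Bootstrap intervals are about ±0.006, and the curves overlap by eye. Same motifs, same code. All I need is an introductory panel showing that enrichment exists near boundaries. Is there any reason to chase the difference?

No, there is nothing here to chase. The ratio moved by 0.002, a third of your bootstrap margin, and the exon count changed by about 0.3%. That is the sort of drift you'd expect when a release adds and revises a few transcript models. Both runs show about 14% enrichment in the flanks, with intervals well clear of 1.

Use whichever release the rest of the paper uses, or the newer one if you have a free choice. Plot that curve with its bootstrap band, and put the release, exon count, motif set and flank and core definitions in the legend or methods. For the newer run, the text could read, "Predicted enhancer density was 1.14-fold higher in exon flanks than in cores (bootstrap interval approximately 1.134 to 1.146; 148,655 internal coding exons)."

Keep the older output in case a reviewer asks about annotation sensitivity, and go ahead with the panel.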